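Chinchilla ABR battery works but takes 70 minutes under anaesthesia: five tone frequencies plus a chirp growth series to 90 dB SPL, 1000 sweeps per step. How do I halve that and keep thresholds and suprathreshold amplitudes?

I'd cut sweeps where the response is large and skip levels that tell you nothing, which together should get you to about 35 minutes. Keep the full averaging near threshold, where you need it.

1. Use 250 to 500 sweeps well above threshold, and 1000 only for the levels bracketing it. Stopping at a fixed residual noise is better still, if your software allows it. Keep at least 500 for your main amplitude endpoints, since extra noise inflates picked peaks.
2. Start each tone about 20 dB above its expected threshold, descend in 10 dB steps, and fill in the 5 dB step at the end. Stop after two levels with no response. In exposed animals, start higher and use 20 dB steps until you're close.
3. Run the chirp series in 10 dB steps up to 90 dB SPL, adding only the high tone levels that you actually analyse.
4. Raise the tone rate to about 30 to 40 per second if you're near 20 or below, since thresholds tolerate this well. Leave the rate unchanged for amplitude measurements, because wave I shrinks with adaptation.

As a budget, six levels at each of five frequencies, averaging 750 sweeps at 30 per second, take 12.5 minutes. Eight chirp levels with 500 sweeps at 20 per second add under four, leaving room for setup and repeats. Do the same sum for your current protocol, because if it falls far short of 70 minutes, automating the pauses between runs may be your biggest saving.

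If you need full growth functions at every frequency, interleave frequencies and levels instead, at about 50 stimuli per second overall. Each cochlear region then gets time to recover, though you need software that supports it.

Before switching, run both protocols in three or four animals in alternating order, looking for thresholds within 5 dB and amplitudes within your usual retest spread. Record the chirp series at a consistent time after induction, and store odd and even sweeps separately for a free replicate.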